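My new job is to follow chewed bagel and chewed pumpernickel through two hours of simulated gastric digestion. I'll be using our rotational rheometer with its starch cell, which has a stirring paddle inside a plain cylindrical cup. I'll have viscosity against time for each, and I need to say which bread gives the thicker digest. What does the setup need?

First I'll stop a pilot of each bread early and see whether a lump is riding the stirrer. In a Rapid Visco Analyser's smooth cup, chewed cereal gets dragged round and mixes badly. That's only been mentioned in passing, and my cell is different, but simply trusting the curve could mean measuring an unmixed wad.

The workable fix in that instrument is three evenly spaced vertical plastic strips on the wall, each 1 × 1 × 50 mm, leaving about 1 mm to the paddle. If either bread drags, I'll check my clearance and try them.

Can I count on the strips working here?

No. They get breads mixing in that other cup at 120 rpm and about 12.5% solids. For my cell, I have to stop another run and look.

Strips would make my viscosities comparative. Spikes might be trapped fragments, so their duration would only hint at disintegration speed.

I'll keep the plain cup if both breads mix. Otherwise I'll fit strips, verify mixing, and only then run both that way at fixed settings.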